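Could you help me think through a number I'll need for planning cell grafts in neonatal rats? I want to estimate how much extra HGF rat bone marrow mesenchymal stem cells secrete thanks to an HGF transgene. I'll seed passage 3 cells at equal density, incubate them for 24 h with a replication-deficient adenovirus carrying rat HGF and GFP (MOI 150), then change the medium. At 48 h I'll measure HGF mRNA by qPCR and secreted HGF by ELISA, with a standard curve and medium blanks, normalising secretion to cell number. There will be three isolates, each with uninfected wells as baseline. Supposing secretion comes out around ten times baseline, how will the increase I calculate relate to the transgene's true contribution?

Let's call baseline secretion one unit per cell, so the infected cells give ten and we credit nine to the transgene. That subtraction assumes endogenous secretion stays at one, although the infected cells also experience adenoviral entry and GFP expression. At MOI 150, these could alter their own HGF output, and an ELISA cannot separate endogenous from transgenic rat HGF.

How much would that matter? If the vector doubled endogenous secretion, the true contribution would be eight rather than nine. If it halved it, the contribution would be nine and a half. To explain even half of our increase, the vector alone would have to raise secretion more than fivefold, which is unlikely in cells that remain healthy. Slower proliferation is largely handled by normalising to cell number, provided we count at harvest. A GFP-only virus would refine the attribution, but is unlikely to change the planning figure much.

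We should also ask whether measurement losses cancel. Both groups make rat HGF and share a standard curve, so a proportional calibration error cancels in the ratio, though it remains in the absolute amount. HGF also binds cell-surface heparan sulfate and is taken up by cells, and the fraction lost could be greater at baseline. That could inflate the fold change somewhat, but the difference is dominated by the large infected-cell signal and still describes the extra HGF released into the medium.

So we can expect the calculated increase to approximate the transgene's contribution well: about nine times baseline, with a vector-related uncertainty of roughly one baseline unit. For planning, we should express it as infected minus uninfected secretion, in nanograms per million cells over the 24 hours after the medium change. That is an early rate in culture, and output after grafting will also depend on cell survival and fading adenoviral expression.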